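A DNA chemist naturally assumes that a compactly folded strand runs fast, and that slow bands contain several strands. Yet some guanine-rich single strands fold into shapes that run among the multistranded forms, and telling them apart takes spectroscopy or dilution. Mobility is just one number, and unlike molecules can share it.

**Exercise**

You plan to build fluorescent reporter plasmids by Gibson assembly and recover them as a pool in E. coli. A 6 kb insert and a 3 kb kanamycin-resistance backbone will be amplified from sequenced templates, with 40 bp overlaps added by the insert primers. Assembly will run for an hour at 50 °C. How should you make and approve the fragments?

**Solution**

Approving them by gel alone would repeat the chemist's assumption. An insert missing an overlap is under 1% shorter, and would hide among complete inserts as the folded strand hides among multimers. You would overestimate the joinable DNA and recover fewer correct clones.

In yeast assembly, incomplete ends on long amplicons probably can matter more than point mutations. For Gibson assembly this is only a suspicion, so check it. Start with a proofreading polymerase, then re-amplify each purified, diluted product using 20-base primers at its extreme ends. Run a no-template control and a finished plasmid if you have one. A product with intact ends should amplify. If it fails while the plasmid works, remake it with another enzyme, such as PrimeSTAR GXL, even if less accurate, and check again.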